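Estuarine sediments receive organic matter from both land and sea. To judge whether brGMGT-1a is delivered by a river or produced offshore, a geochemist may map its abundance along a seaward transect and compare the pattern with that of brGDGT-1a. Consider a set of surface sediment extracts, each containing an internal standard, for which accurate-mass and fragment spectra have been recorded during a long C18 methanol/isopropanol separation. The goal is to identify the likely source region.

Most analysts would first search ahead of brGDGT-1a, by analogy with bridged isoprenoids. The resulting map could show false absences or another compound altogether. Instead, begin with the minute following brGDGT-1a, where brGMGT-1a is expected as twin peaks at m/z 1019.994, delayed by approximately 0.4 and 0.7 minutes. Evidence for this spacing is limited, so verify it with a known extract and search elsewhere too. Accept only peaks with suppressed alkyl-chain loss, thereby excluding brGDGT-1b. Sum their areas and normalise to the standard before interpreting any seaward trend.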